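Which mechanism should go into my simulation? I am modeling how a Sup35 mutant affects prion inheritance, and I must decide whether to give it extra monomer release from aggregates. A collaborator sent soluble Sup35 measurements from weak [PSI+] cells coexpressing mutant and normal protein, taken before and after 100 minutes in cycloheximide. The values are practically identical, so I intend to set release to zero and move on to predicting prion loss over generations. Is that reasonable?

Best answer: The detail that matters is that the variant is weak. Its aggregates fragment slowly and keep recruiting monomer after synthesis ends, so the soluble pool ordinarily declines. With dS/dt = release − k × ends × S, where S is soluble protein and k is the conversion rate constant, zero release predicts a decline whenever capture continues. Your constant S could mean that release balances capture.

Ask for matched wild-type and mutant cultures, at least five each, chased in cycloheximide with and without 3 mM guanidine hydrochloride. Compute R = soluble after / soluble before, and test the mutant against wild type instead of against 1.

Include enhanced release if the mutant's R is significantly higher and inhibiting Hsp104 with guanidine significantly lowers it, bringing back the decline. Use the guanidine-treated wild type to judge the drug's general effect. If the mutant stays flat with guanidine, poor incorporation remains a candidate mechanism.

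Even a positive result supplies no release rate, so explore a range of values. Do not assume that it implies prion loss either, since a weak variant can show this pattern while gaining heritable aggregates.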